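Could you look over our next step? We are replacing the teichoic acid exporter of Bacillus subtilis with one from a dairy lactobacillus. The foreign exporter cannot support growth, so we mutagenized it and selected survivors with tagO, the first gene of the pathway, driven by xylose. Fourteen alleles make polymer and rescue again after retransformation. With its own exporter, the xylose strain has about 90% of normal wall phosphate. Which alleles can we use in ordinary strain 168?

You cannot tell yet, and you should allow for most failing. The 90% describes cells with an efficient exporter. It does not mean that a mutant faces only a tenth more work in 168. A weak exporter may barely keep cells alive on xylose, then let trapped intermediates reach lethal levels when tagO has its own promoter.

First measure each mutant's polymer per cell mass against 168 and the xylose strain with its own exporter. Low yield, small colonies and odd shapes are warnings.

The deciding experiment needs a new strain, with native tagO control and an inducible spare copy of tagGH. Keep that copy on while placing each allele at the normal exporter locus, retaining the promoter and ribosome-binding site, so that you do not select suppressors. Plate dilutions of all fourteen with and without inducer, beside native and unmutated foreign controls. Score colony size and uninduced counts divided by induced counts.

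Where growth holds, delete the spare to exclude leakiness and confirm polymer production. Those are your usable alleles.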